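A tube of citrated blood turns on a mixer, twenty times a minute. That looks harmless, but it brings platelets together into clumps that the analyser fails to count. After three hours, expect roughly a third of them to be missing from the report, although none has left the tube.

A bottle of culture medium needs no cells in order to change, either. Add millimolar keto isoleucine, a relative of an amino acid, and much of the vitamin riboflavin can disappear. The additive seems to hasten its breakdown, by a route that isn't understood.

One change is physical and the other apparently chemical, but in both, ingredients left in contact use up the form we meant to have.

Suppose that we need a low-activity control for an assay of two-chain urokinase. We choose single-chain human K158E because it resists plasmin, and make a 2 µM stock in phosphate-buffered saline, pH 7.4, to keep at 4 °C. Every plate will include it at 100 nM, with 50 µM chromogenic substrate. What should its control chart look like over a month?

Once again the ingredients have time to interact: precursor molecules sit beside any trace of active enzyme. The precursor is what gets used up, like the free platelets or the vitamin. But those assays followed the starting form, whereas ours detects the product, so this chart should slope upward. A cutoff based on it would begin rejecting weak but real positives.

You couldn't deduce from the mutation that this is possible, yet K158E can still be cut after residue 158, apparently by urokinase itself. On the modest evidence available, expect something like a tripling in a month, easily mistaken for the precursor's own activity. Keeping the tube still is no answer to an enzyme. Store it with 10 mM benzamidine, strip that out by size exclusion just before each session, and load the plate straight away. The chart should then stay level, but verify that, and replace the batch if it rises beyond replicate error.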